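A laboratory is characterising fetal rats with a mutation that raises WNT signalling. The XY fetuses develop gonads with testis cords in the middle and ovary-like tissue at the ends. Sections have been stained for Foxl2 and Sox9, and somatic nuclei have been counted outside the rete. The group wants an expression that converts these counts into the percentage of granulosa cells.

Start from which cells produce the signal. With interstitium removed, the Foxl2-positive, Sox9-negative count is F = G + S + P, where G is granulosa cells, and S and P are supporting-like cells and precursors with the same staining. For N gonadal somatic cells, 100F/N therefore overshoots by 100(S + P)/N.

In XY Znrf3 mutant mice, S grows large and appears to extend into the poles, so omitting the rete does not cancel it. Whether rats behave alike needs checking.

Supporting-like cells express Pax8, so co-stain for it and count D, the members of F that are Pax8-positive. The candidate granulosa percentage is then 100(F − D)/N.

Pax8 is weakest in the supporting-like cells with most Foxl2. Hence D can approach S only if the threshold sits just above negative-control background.

The remaining error is 100(S + P − D)/N. Missed cells push it upwards, while Pax8 in true granulosa cells pushes it downwards, so its sign is unknown. Report both percentages as provisional, and estimate the actual populations by clustering single-cell transcriptomes with matched XX and XY controls.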